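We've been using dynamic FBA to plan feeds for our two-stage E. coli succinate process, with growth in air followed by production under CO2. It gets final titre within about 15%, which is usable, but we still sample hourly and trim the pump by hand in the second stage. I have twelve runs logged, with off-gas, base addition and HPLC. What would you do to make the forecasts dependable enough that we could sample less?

I'd update the model during each run from base addition and off-gas, so that it corrects its own drift as you now do by hand.

1. Replay the twelve runs with the actual pump rates, and find where the errors begin. An offset at the switch suggests biomass or adaptation, while a growing error suggests declining activity or product inhibition.
2. Fit only a few second-stage parameters, such as glucose uptake, succinate yield and activity decay. Track volume, including feed, base and samples. If both stages share ATP maintenance values, try fitting the second separately, since aerobic values can misstate anaerobic ATP demand. That may not matter for your process, so keep it only if it improves the predictions in step 5.
3. Calibrate base against total acids by HPLC, allowing for base consumed by dissolved CO2. Off-gas gives a good biomass estimate in air, but CO2 uptake is hard to resolve under CO2 sparging, so rely on base there.
4. Update biomass activity and glucose every 10 to 15 minutes with an extended Kalman filter or a rolling refit.
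5. Leave out one whole run at a time, hide most of its HPLC points, and score glucose predictions two to four hours ahead, since those govern feeding.

Then run two or three batches with hourly samples as a check only. If errors stay well inside your glucose margin, sample at the switch, an hour later and every three to four hours, plus whenever base departs from forecast.

If the model can't beat feeding in proportion to base consumption, use that simpler controller with occasional glucose meter checks.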